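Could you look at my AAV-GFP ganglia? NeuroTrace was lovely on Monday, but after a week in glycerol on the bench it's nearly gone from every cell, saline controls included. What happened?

Most likely the dye leached into the glycerol, helped along by room temperature and bleaching from room light. NeuroTrace isn't covalently bound, and its loss from the saline controls points to storage rather than the AAV. The sections can probably be rescued.

1. Soak the coverslips off in PBS, then wash three times for 10 minutes to remove the glycerol.
2. Permeabilize in 0.1% Triton X-100 for 10 minutes and rinse.
3. Restain for 20 to 30 minutes at the dilution that worked before, or 1:100. Try one saline slide first.
4. Wash as before, mount in an antifade such as ProLong Gold, and keep the slides dark.
5. Image within a day or two, storing them at 4°C once cured.

If the test slide stays blank, the RNA that the dye binds may have degraded. Use spare frozen sections, or stain for NeuN or HuC/D instead.

Check the GFP too, since an anti-GFP antibody can recover it if it has faded. Do any antibody staining before the NeuroTrace, and don't pool intensity measurements from restained slides with Monday's.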